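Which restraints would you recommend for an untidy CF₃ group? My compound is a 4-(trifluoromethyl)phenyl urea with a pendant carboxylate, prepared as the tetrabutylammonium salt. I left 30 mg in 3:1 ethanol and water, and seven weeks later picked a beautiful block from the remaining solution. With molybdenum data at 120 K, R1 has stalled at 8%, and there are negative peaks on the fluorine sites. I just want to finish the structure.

Hold off on restraints, which could make the wrong group look convincing. Your CF₃ may have hydrolysed to COOH while standing. This is little documented, so test it directly.

Refine with all three fluorines omitted. A planar carbon with two peaks near 1.21 and 1.31 Å, about 123° apart, points to the acid. Also submit the remaining solution, washed crystals and starting solid for accurate-mass negative electrospray, looking 23.998 Da below the parent.

If both tests show conversion, refine oxygens freely and recount the cations. Use two restrained orientations only if they support CF₃.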